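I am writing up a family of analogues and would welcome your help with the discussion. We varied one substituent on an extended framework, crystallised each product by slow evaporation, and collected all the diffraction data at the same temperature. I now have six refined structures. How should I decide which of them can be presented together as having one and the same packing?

Structures like yours arise when a common framework favours certain contacts while the substituents influence the rest. Two analogues may therefore keep the whole packing, or keep only a layer or a subset of molecules. Software can make these outcomes look alike, so I would treat each pair as follows.

Begin with XPac, using the framework atoms and default tolerances. Display any shared 3-D construct and account for every molecule. A network of alternate molecules is enough to earn the 3-D label, even when those between them differ.

Follow with Mercury's Crystal Packing Similarity, permitting molecular differences, with starting tolerances of 20% for distances and 20° for angles. Raise the cluster from 15 to at least 20, or to 30 for a very elongated framework. Fifteen may sample just a double layer that your analogues stack in different ways. Check by eye that yours goes beyond it.

Present two analogues as isostructural only when the construct takes in all molecules and the larger overlay is complete. For partial matches, describe what is conserved and what changes.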